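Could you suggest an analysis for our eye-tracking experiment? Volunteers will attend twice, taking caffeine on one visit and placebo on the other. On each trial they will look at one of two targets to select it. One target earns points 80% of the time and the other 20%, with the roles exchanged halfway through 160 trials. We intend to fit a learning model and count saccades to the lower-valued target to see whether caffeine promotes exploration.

Your count will mix exploration with anything that keeps the eyes going to the original winner. After the fitted values cross, even a purely habitual saccade qualifies.

1. Calculate caffeine minus placebo for the stable stretch before the exchange, when habit and value agree, and again late in the session. Matching increases suggest general randomness. An increase confined to the later period, in streaks on the original target, calls for fitting both habit and slow relearning.
2. As a first attempt, give each target a memory of being selected. Start H at zero and add η(c − H) every trial, where c is 1 for the selected target and 0 for the other. Estimate η, allowing slow change. Fit P(original) = logistic(βΔQ + κΔH), with value (Q) and memory differences taken as original minus other. Test whether caffeine alters κ, β or the value learning rate.
3. Those two steps are unproven, so feed them simulated volunteers who differ solely in habit, noise or learning speed.

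If those volunteers are indistinguishable, describe caffeine's effect on the "lower-value choice rate" and set out the rival readings.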